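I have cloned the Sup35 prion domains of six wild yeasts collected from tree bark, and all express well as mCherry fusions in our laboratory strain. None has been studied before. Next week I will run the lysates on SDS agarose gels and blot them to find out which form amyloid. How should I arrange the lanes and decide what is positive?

Give every fusion two adjacent lanes. Split its lysate in 1% SDS buffer, boiling one aliquot for 7 minutes and keeping the other at room temperature. Treat a polymer smear in either lane as evidence of amyloid, even if it never collapses to monomer.

Insisting on the familiar smear that vanishes with heat could cost you real positives. Some amyloids partly survive boiling, and some enter agarose only afterward, though how often is unknown. Check that a heat-sensitive prion control collapses, and follow up positives with thioflavin T staining.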